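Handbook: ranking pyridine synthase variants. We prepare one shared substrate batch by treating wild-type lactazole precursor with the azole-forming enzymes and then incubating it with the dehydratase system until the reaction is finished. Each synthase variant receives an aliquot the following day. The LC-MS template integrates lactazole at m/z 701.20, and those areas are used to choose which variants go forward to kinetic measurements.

The shared substrate finishes dehydrating before it meets any synthase. Its azoles do not protect the five remaining serines, so expect all five to react. Even wild-type synthase will then give mainly Dha4-lactazole, and the template will rank variants on a minor product.

1. Measure the substrate batch first. A dehydration loss near 90 Da, against the native 72 Da, shows that it is overdehydrated.
2. Reintegrate at 692.20, 701.20 and 710.21 (2+, windows of about 0.1 m/z), and extract the leader amide. These traces distinguish an inactive variant from one making the lighter ring.
3. Locate the extra dehydration by MS/MS, and label existing rankings as activity on that substrate, because they may not transfer to the native one.
4. To rank native production, include each variant with all other enzymes from the start. Merely combining it with the dehydratase after azole formation favors product 18 Da heavy.
5. Keep all three traces in the repeat. Ring closure probably competes with dehydration, so slow variants could still give light product.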